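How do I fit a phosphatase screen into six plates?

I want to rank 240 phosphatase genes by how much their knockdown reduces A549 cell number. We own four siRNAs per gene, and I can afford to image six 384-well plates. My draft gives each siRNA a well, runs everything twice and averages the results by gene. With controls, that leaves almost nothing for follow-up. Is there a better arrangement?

You are averaging by gene, so you are buying individual readings you never use. An equal mix of the four siRNAs, totaling your usual single-siRNA concentration, can score genes just as reproducibly. Screen those mixes twice independently, using 480 wells instead of 1,920. Give the spare plates to fresh sequences for the best candidates, because off-target hits repeat too.

Some labs find singles better. Check by running some genes in both formats, equally replicated, and switch only if singles clearly correlate better with averaged scores from another supplier's siRNAs.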